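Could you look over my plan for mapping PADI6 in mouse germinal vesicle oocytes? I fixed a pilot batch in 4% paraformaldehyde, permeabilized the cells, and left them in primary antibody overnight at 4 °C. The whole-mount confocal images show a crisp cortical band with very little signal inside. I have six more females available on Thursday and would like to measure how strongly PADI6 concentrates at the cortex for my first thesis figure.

On Thursday, cut the primary incubation to one hour at room temperature and stain straight after fixation. In paraformaldehyde-fixed oocytes, an overnight incubation can give lattice proteins such as PADI6 a false cortical ring. Even a night in plain buffer does it, possibly because incompletely fixed protein moves. Repeating your pilot could simply measure that artifact more precisely.

Fix for 30 minutes in 4% paraformaldehyde, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum. Apply primary and then secondary antibody for one hour each at room temperature, washing after both, and mount.

On unsaturated equatorial images, divide mean cortical intensity by mean interior intensity, leaving out the nucleus. Expect a value near one.

Results differ between laboratories, so keep some fixed oocytes in buffer until Friday and stain them identically. If their ratio is higher, waiting creates a band in your hands. Confirm any remaining enrichment in sections before it goes in your thesis.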